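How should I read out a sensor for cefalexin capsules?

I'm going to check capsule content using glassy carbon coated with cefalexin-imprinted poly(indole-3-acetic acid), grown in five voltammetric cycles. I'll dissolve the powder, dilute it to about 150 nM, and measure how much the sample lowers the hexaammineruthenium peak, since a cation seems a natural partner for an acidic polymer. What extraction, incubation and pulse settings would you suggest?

Change the probe to ferricyanide first, despite the acidic groups. This film suppresses hexaammineruthenium, ferrocenedimethanol and ferricyanide while it holds the template, but after extraction it clearly hinders only ferricyanide. The other two report rebinding weakly, if at all, so even a full-strength capsule could barely move your peak.

Extract for 30 minutes in 2 mL of stirred 0.1 M NaOH. Record the peak, I₀, in 10 mM ferricyanide in 20 mM phosphate, scanning from +0.55 to −0.30 V versus Ag/AgCl with −100 mV, 50 ms pulses at 20 mV/s. Incubate for 30 minutes in 2 mL of stirred sample, then record the new peak, I. Work at room temperature, rinse with 10 mL of ultrapure water between steps, and use a fresh film for each measurement.

On glassy carbon, films made with and without cefalexin give nearly equal calibration slopes, so a large drop does not prove specific binding. Plot (I₀ − I)/I₀ against log concentration over 10–1000 nM for both kinds, and read your diluted capsules from the imprinted ferricyanide line.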